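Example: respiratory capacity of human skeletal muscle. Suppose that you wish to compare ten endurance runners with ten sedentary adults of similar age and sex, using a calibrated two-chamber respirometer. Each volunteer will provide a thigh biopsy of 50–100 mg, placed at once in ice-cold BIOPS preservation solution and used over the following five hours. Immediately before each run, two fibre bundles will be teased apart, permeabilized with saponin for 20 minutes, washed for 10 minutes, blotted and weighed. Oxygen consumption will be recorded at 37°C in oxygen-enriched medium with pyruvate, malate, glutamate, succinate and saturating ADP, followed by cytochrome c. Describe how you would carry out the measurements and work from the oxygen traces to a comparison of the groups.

We start with the tissue, since the last bundles will have waited five hours. Deterioration would have to be substantial, or differ between groups, to obscure a runner's advantage of roughly tens of percent. Muscle keeps well for this long in ice-cold BIOPS, and we permeabilize only just before each run, so the wait should matter little.

Next we consider oxygen supply. The runners' bundles will consume it faster, so diffusion limitation could narrow the difference. Enriched medium deals with this provided we use well-teased bundles of about 1–3 mg and keep oxygen at roughly 250–450 µM, reoxygenating as needed.

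Teasing could also damage outer membranes, but cytochrome c tests that directly. We set an exclusion threshold beforehand, such as a rise above 10–15%, and expect most carefully prepared bundles to pass.

To make the measurements, we calibrate at air saturation and zero oxygen and determine background flux across the working range. We blot and weigh consistently, place one bundle in each chamber, and add pyruvate, malate and glutamate to record leak respiration. ADP then gives complex I-linked phosphorylating respiration, succinate gives combined complex I and II capacity, and cytochrome c comes last. At each stable plateau, we take the negative slope of oxygen concentration, subtract background, multiply by chamber volume and divide by wet mass. For example, a corrected 80 pmol/s/mL in 2 mL with 2 mg of tissue gives 80 pmol/s/mg. We average each person's acceptable bundles and compare the ten runners with the ten sedentary adults using a Welch t-test, reporting the difference and its confidence interval. We expect clearly higher capacity per milligram in the runners, and citrate synthase measurements would show how much of that reflects greater mitochondrial content.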